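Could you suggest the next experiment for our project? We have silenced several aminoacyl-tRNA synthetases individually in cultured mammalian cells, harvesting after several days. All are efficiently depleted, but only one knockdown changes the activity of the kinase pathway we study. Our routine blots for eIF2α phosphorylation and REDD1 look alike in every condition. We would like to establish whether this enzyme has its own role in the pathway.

The detail that matters is the wait of several days. By then, those two markers can appear normal even though most protein synthesis is gone, because neither measures a rate.

Pulse every knockdown with [³⁵S]methionine/cysteine at your usual harvest time, since equal depletion need not mean equal damage. Compare acid-precipitable counts per cell with the non-targeting control, subtracting a cycloheximide-blocked background from both. Where synthesis is reduced, titrate two mechanistically different translation inhibitors to that level for the same number of days. If your kinase responds similarly, reduced translation could suffice. Otherwise, general inhibition is an unlikely cause.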